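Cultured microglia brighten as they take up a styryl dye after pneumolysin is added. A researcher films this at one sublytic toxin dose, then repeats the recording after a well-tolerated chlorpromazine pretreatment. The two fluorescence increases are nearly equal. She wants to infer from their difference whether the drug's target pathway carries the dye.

Such traces arise from stimulated endocytosis, E, plus any injury-related signal, J, so F = E + J. The drug's effect is therefore ΔF = ΔE + ΔJ. Agents tolerated separately can injure cells jointly, letting positive ΔJ hide negative ΔE. This explanation is unproven, but injury is measurable. Count the propidium iodide-positive fraction during filming under vehicle, drug, toxin and especially both. Reduce the toxin until that fraction is below about 5% and the drug adds nothing, while stimulation persists. Only then can ΔF reasonably stand for ΔE.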